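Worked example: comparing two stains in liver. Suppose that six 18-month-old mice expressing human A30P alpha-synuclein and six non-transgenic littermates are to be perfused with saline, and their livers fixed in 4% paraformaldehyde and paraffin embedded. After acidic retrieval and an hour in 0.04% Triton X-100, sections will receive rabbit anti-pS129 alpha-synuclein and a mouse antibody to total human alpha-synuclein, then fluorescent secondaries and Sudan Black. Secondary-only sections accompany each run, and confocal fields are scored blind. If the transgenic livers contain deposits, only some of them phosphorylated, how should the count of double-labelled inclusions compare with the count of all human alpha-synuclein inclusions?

The double-labelled count should be above zero but smaller than the count of all human alpha-synuclein inclusions. The non-transgenic littermates should have essentially none of either.

The antibody to total human alpha-synuclein labels deposits whether or not they are phosphorylated. The pS129 antibody adds a second colour only where enough of the protein carries phosphate at serine 129. Every double-labelled inclusion therefore belongs to the total, while unphosphorylated deposits add to the total alone. For illustration, if the fields from one mouse contain 100 inclusions and 40 are detectably phosphorylated, 40 will show both colours and 60 will show only the human protein.

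One might wonder whether binding to normal liver components could close that gap, since pS129 antibodies can recognise other phosphoproteins. To do so, the stray signal would have to coincide with nearly every unphosphorylated deposit and match its shape. Cross-reactive material elsewhere in a cell would appear in the pS129 channel alone and enter neither count. Any normal structure that mimicked an inclusion in both channels would also appear in the littermates, which share the same liver proteins and age but have no human alpha-synuclein. The secondary-only sections reveal signal from endogenous mouse IgG, much of which is washed out by perfusion, and Sudan Black suppresses the lipofuscin fluorescence of old liver. With blind scoring against these controls, background might misclassify an occasional object, but it is very unlikely to change the comparison.

The result is best expressed as double-labelled inclusions divided by all human alpha-synuclein inclusions in each of the six transgenic mice. That fraction should lie between zero and one, and it estimates the share of deposits with detectable S129 phosphorylation.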